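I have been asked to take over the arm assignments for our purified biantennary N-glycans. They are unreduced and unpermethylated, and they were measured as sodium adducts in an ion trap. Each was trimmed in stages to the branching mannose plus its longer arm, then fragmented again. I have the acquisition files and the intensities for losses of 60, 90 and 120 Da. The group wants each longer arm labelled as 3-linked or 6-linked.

My first thought is to sort by the tallest peak, but that ignores how each ion was made. I need to open the acquisition files and note whether the core or the shorter arm came off last.

With the core off last, I expect a 6-linked arm to give the three losses at about 5 : 3.5±1 : 1±0.5. With the 3-arm off last, I expect about 4 : 6±1 : 1±0.5 from the very same glycan. The 90/60 ratio roughly doubles, so sorting by height would put a pure 6-linked sample in the wrong column. I will write "3-linked" only where the 90 Da loss is at least five times each of the others. If it lies above the range for its route but below that threshold, I will flag a possible mixture.

To confirm a label, I will start again from the intact glycan and swap the two cleavages. A longer 6-arm should switch between the two patterns.

The route effect rests on a single standard and instrument, so I should run a known glycan both ways here. Even a good match will leave room for a minor isomer.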